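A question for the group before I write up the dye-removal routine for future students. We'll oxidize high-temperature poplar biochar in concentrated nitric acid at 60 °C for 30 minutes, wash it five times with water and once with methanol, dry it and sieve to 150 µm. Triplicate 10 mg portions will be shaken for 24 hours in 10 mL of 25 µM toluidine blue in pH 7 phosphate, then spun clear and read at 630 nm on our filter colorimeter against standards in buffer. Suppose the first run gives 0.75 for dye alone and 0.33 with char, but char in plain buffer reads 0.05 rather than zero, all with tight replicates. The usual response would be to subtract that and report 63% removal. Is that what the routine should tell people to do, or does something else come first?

Your arithmetic holds, since 0.33 minus 0.05 is 0.28, which is 63% below 0.75. But subtraction assumes that whatever the char releases simply adds absorbance and leaves the dye alone, so I want to know what that 0.05 could be.

A mismatched cuvette or noise seems unlikely with tight replicates and a buffer zero. Fines can pass the sieve, but you have spun the samples clear, and a little residual scattering would be roughly additive. Leftover nitrate does not absorb at 630 nm. Dye sticking to the tubes should be covered by your dye-only control.

Dissolved material is harder to dismiss. Nitric acid can break char into colored, carboxyl-rich fragments, which may survive water and methanol washes while protonated and then dissolve over a day at pH 7. High-temperature char and a short treatment make that less likely, but your blank suggests something is coming off. It matters particularly with toluidine blue, a cationic, metachromatic dye that stacks on polyanions and shifts its absorption to shorter wavelengths. Dye could therefore remain in solution yet lose absorbance at 630 nm, and your colorimeter would count it as removed. Standards in plain buffer would miss this, and the small blank puts no limit on the error. That is only a risk so far, but it is cheap to test before students inherit the method.

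I am confident that a spike recovery should come first. Add a small volume of concentrated dye to the spun supernatant from char in buffer, and identically to plain buffer, at about 10 and 25 µM. Hold them for 24 hours, then spin and read as usual. If the supernatant readings, less their blank, match the buffer readings, write in the subtraction and report 63%. If they do not, have the routine wash the char with pH 7 buffer until added dye is fully recovered, then repeat the removal measurement.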